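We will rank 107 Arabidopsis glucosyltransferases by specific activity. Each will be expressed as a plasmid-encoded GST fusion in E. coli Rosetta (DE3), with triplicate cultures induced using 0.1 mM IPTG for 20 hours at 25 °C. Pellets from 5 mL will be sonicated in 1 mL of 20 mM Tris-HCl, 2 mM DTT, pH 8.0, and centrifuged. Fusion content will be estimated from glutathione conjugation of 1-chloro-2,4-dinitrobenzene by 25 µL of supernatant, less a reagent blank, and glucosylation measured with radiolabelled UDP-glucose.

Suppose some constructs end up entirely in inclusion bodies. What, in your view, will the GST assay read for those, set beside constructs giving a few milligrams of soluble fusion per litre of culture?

Let's put a soluble construct on the board first. At 3 mg per litre, our 5 mL culture gives 15 µg of fusion, so the 25 µL sample holds about 0.4 µg. Allowing roughly a few µmol per minute per mg of fusion, we get around 1 to 2 nmol per minute, or 0.01 to 0.02 absorbance units per minute in a 1 mL cuvette. That is modest but measurable. An entirely insoluble fusion goes into the pellet and contributes essentially nothing.

What else differs between our sample and the reagent blank? The spontaneous reaction occurs in both and cancels, but host proteins occur only in the sample, and E. coli has its own glutathione transferases. We load roughly 50 µg of host protein, so matching the fusion signal would take about 20 to 40 nmol per minute per mg. The bacterial enzymes give little activity with this substrate, roughly a few nmol per minute per mg of crude extract. We would therefore expect a background of perhaps a tenth or a fifth of our soluble signal. It won't cancel in the ranking, because it inflates the fusion estimate most for the poorest expressers, but it shouldn't erase this contrast.

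The lysate also brings DTT, which can react with the substrate. In a 1 mL assay it falls to 50 µM, against typically 1 mM glutathione, so its contribution should be small. Putting lysis buffer in the blank cancels it, along with any pH shift.

So we expect the inclusion-body constructs to read only a little above the blank, and clearly below those giving a few milligrams of soluble fusion per litre. A lysate of Rosetta expressing no GST will define that floor. We should report constructs near it as unquantifiable, since dividing by such a small reading would give a meaningless specific activity.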